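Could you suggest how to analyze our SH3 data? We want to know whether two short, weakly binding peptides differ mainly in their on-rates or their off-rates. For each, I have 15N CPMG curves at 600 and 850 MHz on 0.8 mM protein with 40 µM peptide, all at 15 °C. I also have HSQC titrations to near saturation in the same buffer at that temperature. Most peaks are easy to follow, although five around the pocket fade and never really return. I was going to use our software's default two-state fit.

Take the bound population from your titrations and let the bound state have its own R2. Your five faded peaks may mean that the peptides switch between bound conformations, raising R2 far more than their mass would. The default fit gives both states the same R2 and compensates with too small a population. Kd can then be about ten times too high despite good curves and correct shifts. Evidence for that size is limited, so test it on your own data.

1. Check whether the remaining free-bound exchange can explain the weak endpoint peaks. If more peptide does not restore them, suspect the complex itself. Recovery on warming would support exchange.

2. Obtain each Kd at 15 °C from fast-exchanging peaks or full lineshape analysis.

3. With P = 800 µM and L = 40 µM, calculate S = P + L + Kd and fix the bound fraction at pB = [S − √(S² − 4PL)]/(2P).

4. Fit both fields together using the Bloch-McConnell equations. For each peptide, float free and bound R2 per residue and field, one shared kex, and one |Δω| in ppm per residue.

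5. Calculate koff = (1 − pB)kex and kon = koff/Kd. Repeat the fit across the uncertainties in Kd, P and L.

6. Run the default fit too, and compare its Kd, (1 − pB)(L/pB − P), with the titration value. The constrained fit should have an equal or slightly better χ², retain the agreement with the titration shifts, and put large bound R2 values at the faded peaks. Its Kd agreement is imposed and proves nothing.

Report both sets of off-rates, since the default kex may absorb the R2 difference. Attribute the difference between your peptides to association or dissociation only if both treatments agree. Treat the bound R2 values as effective, because they can also absorb concentration errors. Describing the bound conformations would take more data and at least three states.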